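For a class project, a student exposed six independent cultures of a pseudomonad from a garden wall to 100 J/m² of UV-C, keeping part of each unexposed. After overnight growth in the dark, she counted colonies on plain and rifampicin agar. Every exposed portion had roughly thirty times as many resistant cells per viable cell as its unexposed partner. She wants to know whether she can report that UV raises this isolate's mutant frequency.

**1. When can a single exposure of 100 J/m² mislead?**

It can mislead when little or no increase appears. That dose can hide a sensitive strain's response, probably through excessive killing, so a negative needs retesting at low doses.

**2. Does that concern apply here?**

No. Every culture showed a large increase, and a clear positive at a high dose is valid.

**3. How should she proceed?**

She should divide the median exposed frequency by the median unexposed frequency, apply a rank-based test, and report induction at 100 J/m². Her question requires no further doses.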